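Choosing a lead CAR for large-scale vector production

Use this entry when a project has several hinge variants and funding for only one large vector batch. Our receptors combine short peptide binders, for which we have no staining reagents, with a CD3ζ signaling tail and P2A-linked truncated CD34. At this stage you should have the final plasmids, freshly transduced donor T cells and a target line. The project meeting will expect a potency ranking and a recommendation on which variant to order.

Confirm that each candidate makes CAR protein before ranking it. An individual variant can give good CD34 staining with almost no receptor, so a ranking adjusted only for CD34 may eliminate a sound design. Such failures are too poorly understood to predict, so test every final construct.

1. **Sample around day five.** Measure CD34 by flow, and wash and lyse about five million cells per variant. This leaves time to change plans.
2. **Prepare controls.** Donor-matched untransduced cells reveal background bands. If available, a known expressing CAR confirms detection, and marker-free versions reveal any effect of the cassette.
3. **Blot equal protein from a reducing gel for cytoplasmic CD3ζ.** Begin near 0.2 µg/mL antibody. This region is shared by all variants, whatever their binder or hinge.
4. **Detect GAPDH with a second antibody species and fluorescence channel.** It may otherwise obscure a small CAR.
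5. **Assign the bands.** Endogenous CD3ζ, near 16 kDa, shows that each lane worked. Expect the CAR only in transduced lanes, at 0.11 kDa per residue plus glycosylation. A far heavier product suggests an uncleaved marker fusion.
6. **Calculate CAR signal ÷ GAPDH signal ÷ CD34-positive fraction.** Use unsaturated bands, because saturation hides differences. The value approximates total CAR per transduced cell. It has no validated cutoff and does not establish surface display.
7. **Rank variants whose expression is comparable.** Equalize CD34-positive fractions with untransduced cells and set effector-to-target ratios from CD34-positive counts. Label comparisons with large expression differences as confounded, since receptor abundance could explain them.
8. **Investigate missing or faint CAR bands before ordering.** With good CD34 and endogenous CD3ζ, these indicate expression failure, and adding cells cannot make the ranking fair. Sequence the plasmid and test it without the cassette. If expression and function recover, rank the candidates in a common format, verified again by blot.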